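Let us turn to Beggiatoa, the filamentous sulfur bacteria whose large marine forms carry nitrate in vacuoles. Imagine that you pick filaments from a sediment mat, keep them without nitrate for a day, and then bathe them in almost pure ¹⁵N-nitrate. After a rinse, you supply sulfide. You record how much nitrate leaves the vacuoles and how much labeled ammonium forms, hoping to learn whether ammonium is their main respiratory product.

Ask yourself what was in those vacuoles when the tracer arrived. A hungry day need not have emptied them. If one old nitrate ion remains for each new one, then even complete conversion gives you just one labeled ammonium for every two nitrates consumed. You could spend months seeking a second pathway while the missing nitrogen sits in your vial as ordinary ammonium.

So, as you start the clock, set aside at least three portions of rinsed filaments. Burst them by freezing and thawing, correct for clinging water, and measure labeled and total nitrate. Call labeled divided by total f. Your true yield is the rise in excess ¹⁵N-ammonium divided by f, divided again by total nitrate consumed.

My one-to-one mixture was only an illustration, so you must measure your own, and it must stay constant, which means no nitrate uptake during the run. Treat measured nitrite and N₂ the same way, then add everything up. Companion bacteria may really divert some nitrogen, but judge that from the corrected budget.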